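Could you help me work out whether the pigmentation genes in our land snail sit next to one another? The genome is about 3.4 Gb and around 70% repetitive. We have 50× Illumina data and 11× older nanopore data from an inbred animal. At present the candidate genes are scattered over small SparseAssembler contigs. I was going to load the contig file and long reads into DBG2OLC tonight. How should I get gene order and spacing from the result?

With 70% repeats and only 11× long reads, your chance of getting neighbouring genes onto one sequence depends on which contigs go in tonight. DBG2OLC recognises overlapping reads by the contigs they share, and collapsed repeats tie together reads from different places, which can break up the region you want.

Graph contig depth versus length first, and find the stripe formed by the longest contigs. Keep those from about half to one and a half times its depth, adjusting by eye, and drop anything under 300 bp. The shallow and tiny ones make unreliable anchors. You may lose most entries and well over a third of the sequence, including bits of your genes, but the long reads can restore them.

Assemble the reduced and original files with the same parameters. The reduced one can give both more sequence and longer pieces, although support for this is narrow enough that you should check. Build the consensus with the matching contig file, polish, and then align your candidates to read off order and distance. Confirm each link with spanning long reads. Genes on separate contigs may still be neighbours.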